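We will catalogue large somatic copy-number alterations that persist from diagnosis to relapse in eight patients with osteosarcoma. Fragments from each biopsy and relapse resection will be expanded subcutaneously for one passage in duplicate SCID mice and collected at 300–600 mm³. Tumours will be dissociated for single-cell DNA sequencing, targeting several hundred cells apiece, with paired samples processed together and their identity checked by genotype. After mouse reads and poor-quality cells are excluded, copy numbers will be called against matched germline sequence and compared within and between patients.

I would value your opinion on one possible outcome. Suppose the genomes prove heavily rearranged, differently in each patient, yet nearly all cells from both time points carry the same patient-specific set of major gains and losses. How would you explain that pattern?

The most likely explanation is that each tumour acquired its major rearrangements early, in an ancestral cell that existed before diagnosis, and that its descendants then kept that karyotype largely intact through treatment and relapse. A heavily rearranged genome records past instability and need not mean that large changes are still accumulating quickly.

This fits the biology of osteosarcoma. Loss of p53 function allows cells to survive chromothripsis, genome doubling and similar upheavals, which can produce many alterations in a short period. Because the breakage is largely random, each patient ends up with a different configuration. Once a successful configuration expands, its gains and losses are inherited throughout the tumour. Finding the same set at relapse, especially with matching breakpoints, indicates descent from that same ancestor.

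The feature of the design I weighed most was the mouse passage, since engraftment can favour a subset of cells and make a sample look more uniform. However, the diagnostic and relapse samples are grown separately, each in duplicate. Selection in mice could not plausibly create the same complex, patient-specific profile in all those grafts, so the shared alterations must have been present in the patient at both times. A single passage also leaves limited time for divergence. Minor subclones may be lost, so exact cell fractions refer to the grafts, but the persistence you aim to catalogue is unaffected. Genotyping and paired processing make sample mix-ups and batch effects unlikely explanations.

The pattern does not require chromosome segregation to have become faithful, because new variants may keep arising and be outcompeted. Nor does it imply stability of point mutations or small alterations below your resolution. I would report the shared gains and losses as early, truncal events that persist from diagnosis to relapse, and the design is well suited to identifying them.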